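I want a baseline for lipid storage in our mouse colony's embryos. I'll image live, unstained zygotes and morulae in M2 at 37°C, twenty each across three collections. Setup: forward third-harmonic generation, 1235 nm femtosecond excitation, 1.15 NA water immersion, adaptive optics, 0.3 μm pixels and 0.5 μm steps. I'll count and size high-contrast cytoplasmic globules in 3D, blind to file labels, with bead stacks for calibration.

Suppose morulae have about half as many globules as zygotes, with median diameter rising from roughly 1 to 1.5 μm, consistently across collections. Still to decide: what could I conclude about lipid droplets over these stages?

I could conclude that lipid droplets become fewer and larger between zygote and morula in our colony. Could I be counting mitochondria or endoplasmic reticulum instead? They would have to look like bright, discrete, micron-sized spheres. Third-harmonic signal depends on sharp changes in optical properties within the focus, and a compact body of neutral lipid contrasts strongly with watery cytoplasm. Those other organelles are largely water and protein with very thin membranes, so they give a much weaker background that high-contrast selection rejects. Blind scoring, bead calibration and agreement across collections support the comparison. The pattern would fit fusion or lipid transfer between droplets, although snapshots of two stages do not identify the mechanism.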